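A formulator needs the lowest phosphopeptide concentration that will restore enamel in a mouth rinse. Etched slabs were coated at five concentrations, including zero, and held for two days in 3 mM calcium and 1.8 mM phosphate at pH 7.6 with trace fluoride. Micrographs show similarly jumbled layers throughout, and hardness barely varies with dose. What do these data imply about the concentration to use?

As a rough model, let guided mineral accumulate at rate G(c) for dose c, and spontaneous deposit at rate P. The ordered fraction is then G(c)/[G(c) + P]. In strongly supersaturated buffer, P probably dominates despite trace fluoride, so every dose looks ineffective and none can be chosen.

Revealing G requires lowering P, and because ordered mass is G(c) × time, slow growth needs days. Repeat the series in artificial saliva, replaced daily, for about six days. Check that zero-dose slabs gain little mineral, and only then fit hardness against dose.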